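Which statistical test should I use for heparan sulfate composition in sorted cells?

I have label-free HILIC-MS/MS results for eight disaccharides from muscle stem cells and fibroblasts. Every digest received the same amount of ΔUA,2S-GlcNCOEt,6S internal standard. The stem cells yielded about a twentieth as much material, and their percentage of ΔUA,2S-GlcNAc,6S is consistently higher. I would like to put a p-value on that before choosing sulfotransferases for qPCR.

Before testing, establish that the difference comes from the cells. Your internal standard closely resembles that very disaccharide and can contribute background to its signal. A fixed background takes a larger share of a small sample, so a test could return a convincing p-value for unequal input alone.

Run solvent blanks and replicate blanks containing only internal standard, extracting all eight analytes. Repeat at half and double the spike. Background that follows the dose comes from the standard. Also dilute a fibroblast digest twentyfold, keeping the final spike concentration unchanged. If it starts to resemble the stem cells, your enrichment is suspect.

Next, define R as summed analyte fragment area over internal standard area. With a calibrant well above background, calculate:

amount = calibrant amount × (R_sample − R_blank)/(R_calibrant − R_blank).

Use the spiked blank for R_blank. These amounts are semi-quantitative, and signals indistinguishable from that blank are not detected. Recalculate every percentage, since one inflated component depresses the rest. Compare biological replicates, ideally at matched input, and order primers only if the difference survives.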